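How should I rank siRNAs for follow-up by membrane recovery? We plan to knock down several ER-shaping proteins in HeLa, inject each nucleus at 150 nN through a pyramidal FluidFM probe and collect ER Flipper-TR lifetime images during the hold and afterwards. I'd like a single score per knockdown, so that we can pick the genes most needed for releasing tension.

Most people would divide the drop after retraction by the increase under load and rank that fraction. Here the early change goes the other way. Lifetime in HeLa rises after a pyramid is withdrawn from such an injection. A knockdown with a bigger withdrawal response could therefore look like one that releases tension poorly, and you would pursue it for the wrong reason.

Before scoring, pilot the run with constant hold time and retraction speed. In every cell, take the first lifetime after withdrawal minus the last during contact, treating ER, envelope and injection site separately. Compare it with the hold's noise and slope. If the trace was already rising, include cells left indented for the same total time. Keep imaging afterwards, because there is no established delay after which the rise is over.

Sharpened cylinders avoid this rise, though they deform nuclei more and puncture more readily. If delivery requires pyramids, run cylinders of similar stiffness in parallel. Either way, build your recovery ranking from the cylinder data.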